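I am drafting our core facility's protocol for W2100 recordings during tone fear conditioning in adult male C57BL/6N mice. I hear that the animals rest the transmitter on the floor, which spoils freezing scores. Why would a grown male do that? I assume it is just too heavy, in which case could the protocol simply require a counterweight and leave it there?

They do prop it on floors and walls, nose down or head tilted, leaving freezing indistinguishable from rest. Weight is my leading suspect too, but being unused to the device could also produce this, and a counterweight has to earn its place in your protocol.

Require side-view films of three or four implanted, unconditioned mice, with and without the transmitter, in counterbalanced full sessions. If it adds propping or immobility, users should try support or lighter hardware and film again. Where the postures persist, require that freezing come from a separate cohort without the device.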